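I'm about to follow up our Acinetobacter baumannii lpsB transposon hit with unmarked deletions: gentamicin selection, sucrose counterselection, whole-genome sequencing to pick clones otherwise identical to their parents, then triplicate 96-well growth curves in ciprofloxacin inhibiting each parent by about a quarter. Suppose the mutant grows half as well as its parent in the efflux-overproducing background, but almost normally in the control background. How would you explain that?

It helps to follow one of your cells through the procedure. It passes through gentamicin, sucrose and single-colony bottlenecks, any of which could fix an unintended mutation, particularly once its envelope is weakened. To explain your result, that mutation would have to halve growth and escape whole-genome sequencing. Since you are choosing clones that match their parents, and the transposon hit independently points to lpsB, that is unlikely. The temporary stress of selection should also be long gone after ordinary regrowth.

Now put the cell in its well. Without LpsB it makes a truncated lipooligosaccharide core, so its outer membrane is a poorer barrier. Ciprofloxacin enters continuously while the pumps expel it. Your overproducer presumably needs more external drug to be inhibited by a quarter, and it tolerates that dose only while export keeps pace with entry. If the deletion speeds entry or impairs the pump, internal drug rises sharply. The control cell sits in less drug and depends less on that balance, so it has less to lose.

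The cell might also struggle before meeting any drug, because making and running excess pumps could strain an already defective envelope. That could account for much of the defect, but it would still be a real interaction between lpsB and overproduction, with a different mechanism.

I would read your result as a real, background-dependent requirement for lpsB, most likely because high-level efflux needs an intact lipooligosaccharide core to be effective. Run drug-free curves alongside: normal growth there would support lost drug protection, while a persisting defect would indicate a burden from the pump itself. Then complement lpsB, and compare all four strains across a shared ciprofloxacin range, with an accumulation assay to see whether the overproducing mutant retains more drug.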